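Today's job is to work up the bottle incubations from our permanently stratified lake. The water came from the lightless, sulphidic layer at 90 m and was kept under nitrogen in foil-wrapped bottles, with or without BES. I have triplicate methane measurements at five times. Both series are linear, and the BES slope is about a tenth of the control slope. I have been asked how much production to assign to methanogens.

Rejecting this subtraction too quickly would waste a sound estimate. I distrust BES in illuminated, oxygenated water, where it can stimulate other methane production and mask its own inhibition. But this water was anoxic and dark from lake to final sample, so that concern does not apply.

I'll subtract the BES slope from the control slope, propagate their errors, and divide by the control slope. That assigns about 90% of production to methanogens. I'll attach the usual note that incomplete inhibition would make their true share somewhat higher.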